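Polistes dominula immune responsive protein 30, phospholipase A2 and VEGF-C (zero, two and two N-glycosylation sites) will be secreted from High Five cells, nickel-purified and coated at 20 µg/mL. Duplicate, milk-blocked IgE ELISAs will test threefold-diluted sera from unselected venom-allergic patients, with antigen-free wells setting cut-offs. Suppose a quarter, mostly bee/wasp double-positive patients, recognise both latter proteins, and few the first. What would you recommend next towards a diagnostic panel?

Let's imagine we build the panel and it fails to distinguish Polistes allergy from bee allergy, despite clean blanks and matching duplicates. What could those controls have missed? Antigen-free wells measure binding to the plate and milk, but tell us nothing about which part of a coated glycoprotein the IgE recognises.

That takes us back to expression. High Five cells add core α1,3-fucose to N-glycans, creating a cross-reactive carbohydrate determinant, or CCD. IgE against it occurs in roughly a fifth or more of venom-allergic patients, commonly causes bee/wasp double positivity and usually has little clinical relevance. That is enough to explain our entire responding quarter.

The pattern fits, too. Both glycosylated proteins react in the same, mostly double-positive patients, while the protein without sites rarely reacts. Shared peptide epitopes with bee phospholipase A2 could explain some binding, but hardly the parallel recognition of unrelated VEGF-C. Native Polistes venom essentially lacks these CCDs, so we would have introduced the cross-reactivity ourselves.

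We should treat most of these positives as probable anti-CCD binding and hold both candidates back from the panel. Next we test the sera against MUXF3 or horseradish peroxidase and repeat the ELISAs after preincubation with a CCD inhibitor. We then retest with proteins made in Sf9 cells, which add little α1,3-fucose. We expect most reactivity to disappear. Any that remains, including the few responses to protein 30, merits basophil activation testing in patients with confirmed Polistes allergy before inclusion.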